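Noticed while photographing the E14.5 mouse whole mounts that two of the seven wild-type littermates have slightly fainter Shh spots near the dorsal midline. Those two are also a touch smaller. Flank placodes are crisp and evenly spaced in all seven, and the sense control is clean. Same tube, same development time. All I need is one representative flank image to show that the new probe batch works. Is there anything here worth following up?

No, this sounds like normal variation within a litter. Littermates can differ by up to about half a day of development, and primary placodes appear on the flank before spreading towards the dorsal midline, so that is just where slightly younger embryos should have fainter Shh spots.

Crisp flank placodes in all seven and a clean sense control show that the new batch works. Photograph a typical flank, take the sense control at the same settings, and record the probe batch and development time with the images.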